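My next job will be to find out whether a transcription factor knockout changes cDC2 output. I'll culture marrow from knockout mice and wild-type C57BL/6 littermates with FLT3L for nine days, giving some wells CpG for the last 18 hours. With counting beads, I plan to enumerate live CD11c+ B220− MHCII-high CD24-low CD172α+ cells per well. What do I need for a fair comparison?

Normally I'd call everything in that gate a cDC2, but something like half of the count could be CD115+ CX3CR1+ DC-lineage precursors. They are functionally different, with greater antigen uptake and weak priming of naive T cells. If the knockout stalled cells at that stage, I could get a normal total despite a real loss of cDC2s.

So I need CD115 and CX3CR1 in the panel, along with CD83 and a fluorescence-minus-one control for each. I can't assume that proportion holds with our FLT3L source and dose, so I'll first stain an unstimulated day 8 well of each genotype. If double-positive cells are rare in both, and fresh marrow monocytes stain properly, the ordinary gate will serve.

Otherwise, I'll count double-positive cells, immature CD83− double-negative cells and mature CD83+ double-negative cells separately. For each, cells per well equals cell events divided by bead events, multiplied by beads added per well.

Eighteen hours of CpG sharply shrinks the double-positive population, so I need this breakdown in every condition. I'll compare genotypes on CD115− CX3CR1− counts and show precursor counts beside them.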